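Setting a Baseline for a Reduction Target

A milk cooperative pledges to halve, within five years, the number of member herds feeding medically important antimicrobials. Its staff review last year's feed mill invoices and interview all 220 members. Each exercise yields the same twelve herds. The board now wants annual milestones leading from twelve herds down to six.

The milestones depend on a baseline that is still only a lower bound. A premix bought from a veterinarian generates no mill invoice, and producers may leave it out when interviewed. Two matching lists can thus omit around half the herds, although the evidence is too limited to justify simply doubling the count.

Staff should gather prescriptions and sales ledgers from every member's veterinary practices, trace each prescription to a purchase, and list unfilled ones separately. The baseline comprises all herds with a purchase or reported use in any source. Each annual recount should follow the same procedure.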